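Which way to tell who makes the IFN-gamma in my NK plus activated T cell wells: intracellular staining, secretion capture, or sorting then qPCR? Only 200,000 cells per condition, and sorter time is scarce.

I'd use intracellular staining. It identifies the producers cell by cell, works well with 200,000 cells and needs no sorter.

Before mixing, label the purified NK cells with 5 µM CFSE for 10 to 15 minutes at room temperature, then quench and wash. Identify them as live CFSE-positive singlets and confirm CD56. They can acquire CD3 from activated T cells and may stain dimly for CD4, so excluding those markers could credit NK IFN-gamma to T cells.

Add brefeldin A at about 5 micrograms per ml for the last four to five hours, giving the cells at least an hour together first. Leaving FITC free, stain with a fixable viability dye, CD56, CD3, CD4 and CD8, then fix, permeabilise and stain for IFN-gamma. Including CD3 in the intracellular mix helps identify the CFSE-negative T cells, which downregulate it at the surface when activated. Keep everything in one 96-well plate to limit losses, and acquire the whole sample.

Run NK-only and T-only wells, an unstimulated control, and an IFN-gamma FMO on pooled spare cells. Keep PMA and ionomycin to a separate positive control, since they reveal who can make IFN-gamma regardless of what the coculture induced. Report the percentage positive and brightness within each population, then gate on all IFN-gamma-positive cells to see each lineage's share. If cells allow, try an early and a late window, such as 1 to 6 and 18 to 23 hours, because the main producer can change.

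Secretion capture is better if you need the producers alive, but neighbours can catch each other's cytokine, so keep the cells dilute and moving. Sorting followed by qPCR is mainly worthwhile if you want several other transcripts too, as it costs cells and doesn't measure protein.

Save a little supernatant before adding brefeldin so you can confirm secretion by ELISA.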